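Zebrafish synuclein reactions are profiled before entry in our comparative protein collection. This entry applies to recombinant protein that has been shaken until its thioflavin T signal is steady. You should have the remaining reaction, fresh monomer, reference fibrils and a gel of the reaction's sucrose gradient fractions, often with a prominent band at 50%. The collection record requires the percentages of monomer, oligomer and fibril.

1. Centrifuge unsonicated reaction in sucrose-free buffer at 100,000g for 30 minutes. This pellets fibrils away from dense oligomers, which can share their gradient layer.
2. Divide supernatant concentration by starting concentration to get s. Record 100(1 − s)% fibril.
3. Fractionate the supernatant on 10–50% sucrose (113,000g, 4 hours), because soluble protein includes oligomers. With m as the recovered share in fresh monomer's zone, record 100sm% monomer and 100s(1 − m)% oligomer.
4. Confirm that reference fibrils clear, and image pellet and supernatant, because support comes mainly from one γ-synuclein variant.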